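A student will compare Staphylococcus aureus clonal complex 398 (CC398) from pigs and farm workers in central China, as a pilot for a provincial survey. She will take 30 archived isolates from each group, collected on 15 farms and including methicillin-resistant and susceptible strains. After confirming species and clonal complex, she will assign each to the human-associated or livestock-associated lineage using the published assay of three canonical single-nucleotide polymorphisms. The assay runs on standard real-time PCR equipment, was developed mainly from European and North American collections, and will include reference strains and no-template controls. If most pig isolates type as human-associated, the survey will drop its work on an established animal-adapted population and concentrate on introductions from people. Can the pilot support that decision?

The assay reads three nucleotides that mark branches of the CC398 tree. It therefore tells me an isolate's ancestry, whereas the survey decision depends on whether a population is maintained in pigs. I need to see whether one can stand in for the other here.

Misidentification and contamination are covered by the species and clonal complex confirmation and the controls. Including susceptible strains avoids selecting a lineage through methicillin resistance. Thirty pig isolates from 15 farms may behave more like 15 independent observations, which is imprecise but could still reveal a strong majority.

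What would produce a human-associated call in a pig? Recent introduction from a worker would. So would a lineage that entered Chinese pigs from people decades ago and has circulated among them ever since. The livestock markers identify the particular animal-adapted branch represented in the mainly European and North American collections. An independent host jump has no reason to recreate those substitutions, since they are markers of descent rather than requirements for living in pigs. A locally established pig population could thus type as human-associated in every isolate, with the PCR working perfectly.

Can I dismiss that possibility? CC398 is capable of making this host switch, and central China is outside the assay's main development sampling, so I cannot. The reference strains only show that the alleles are called correctly. The workers' isolates don't settle it either, because matching calls in both hosts are expected whether people infect pigs or pigs infect people. More isolates would just make the ambiguous result more precise.

Testing for scn and tet(M) would be suggestive, but these are mobile and cannot demonstrate sustained transmission. Genomes can separate the explanations much better. An established population should form pig-dominated clades spanning farms, with accumulated diversity and perhaps loss of the human immune-evasion prophage. Repeated introductions should scatter pig isolates among human lineages. Sixty isolates is a manageable number to sequence.

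As designed, the pilot cannot support that decision. I would have her sequence the 60 isolates and analyse them alongside public Chinese and international CC398 genomes, keeping the animal-adapted population in the survey unless that phylogeny clearly favours repeated introductions from people.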